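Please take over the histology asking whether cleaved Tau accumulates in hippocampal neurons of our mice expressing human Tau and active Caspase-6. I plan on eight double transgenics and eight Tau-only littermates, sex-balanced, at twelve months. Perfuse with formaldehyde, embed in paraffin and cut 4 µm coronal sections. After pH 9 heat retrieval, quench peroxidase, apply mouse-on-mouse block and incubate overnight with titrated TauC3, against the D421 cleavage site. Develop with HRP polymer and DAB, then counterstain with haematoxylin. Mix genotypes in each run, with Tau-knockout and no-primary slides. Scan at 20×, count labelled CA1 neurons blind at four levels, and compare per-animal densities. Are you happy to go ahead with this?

Because TauC3 is a mouse monoclonal, my first concern is endogenous immunoglobulin. If Caspase-6 damages neurons or vessels, the double transgenics could contain more tissue IgG, giving background that follows genotype. However, you have a mouse-on-mouse block, and no-primary slides from the experimental animals would expose any remaining IgG or peroxidase signal. They would also reveal age-related pigment that might be mistaken for DAB.

The next question is whether the antibody reports the right product. TauC3 strongly prefers the free end created by cleavage at D421, and titration and knockout tissue address nonspecific binding. The knockout cannot exclude every cross-reactive product of Caspase-6 activity, but there is no particular reason to expect one. Both groups carry human Tau, so the littermates account for cleavage caused by its expression alone. Other caspases also cut at D421, which limits claims about the responsible enzyme but does not affect whether cleaved Tau accumulates.

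I also considered whether the tissue itself could distort the densities. Atrophy could pack neurons more closely, while death of affected neurons could hide an increase. Modest shrinkage is unlikely to create a substantial excess of labelled cells, though, and severe thinning of CA1 should be apparent with haematoxylin. Counting at four levels is reasonable for a relative comparison, provided it is not read as an absolute neuron number. Perfusion limits postmortem proteolysis, mixed runs spread retrieval and development differences across genotypes, and counting cells avoids relying on DAB intensity being linear.

I am happy to go ahead as planned, and fairly confident that the risk of a misleading genotype difference is low. A higher density in the double transgenics, with clean controls, would support accumulation of D421-cleaved Tau in surviving CA1 neurons at twelve months.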